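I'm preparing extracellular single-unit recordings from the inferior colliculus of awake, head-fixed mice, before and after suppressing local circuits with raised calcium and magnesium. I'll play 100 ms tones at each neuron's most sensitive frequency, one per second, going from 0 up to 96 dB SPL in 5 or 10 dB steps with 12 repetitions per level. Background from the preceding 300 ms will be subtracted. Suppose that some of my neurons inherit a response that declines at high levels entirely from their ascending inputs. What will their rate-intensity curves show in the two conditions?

Because levels always ascend, loud tones also come later, so accumulated adaptation could resemble a high-level decline. Using the same order in both conditions would not cancel this if local circuits contributed to the adaptation. However, each 100 ms tone is followed by 900 ms of silence, which allows most adaptation in the ascending pathway to recover. The loudest level contributes only 1.2 seconds of sound per series, making lasting fatigue or plasticity unlikely. Carryover would have to remove a substantial share of the response to create or conceal a clear downturn, and a small effect is much more plausible.

The conditions also differ in excitability, since raised divalents increase spike threshold and may reduce spontaneous firing. Background subtraction corrects the baseline shift but not a change in gain. A modest gain reduction could lower the curve and trim its weakest responses, but it would not restore excitation that the ascending inputs no longer supply. The background window begins 600 ms after the preceding tone ends, so contamination by that response should be minor.

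These neurons should therefore show nonmonotonic curves in both conditions, rising to a peak at about the same level and declining at higher intensities. Absolute rates may be somewhat lower with raised calcium and magnesium, but the downturn will persist, and peak-normalised curves should look similar. Provided that local suppression is effective, this persistence is the expected signature of an inherited decline, whereas a locally generated decline should weaken or disappear.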